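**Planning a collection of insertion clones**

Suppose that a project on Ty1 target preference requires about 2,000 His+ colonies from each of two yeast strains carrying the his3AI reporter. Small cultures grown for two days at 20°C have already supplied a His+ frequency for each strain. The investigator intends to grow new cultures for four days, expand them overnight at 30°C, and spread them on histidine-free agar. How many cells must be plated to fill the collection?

Dividing 2,000 by the earlier frequency will probably leave the collection far short, because that frequency does not persist. By early stationary phase, apparent mobility can be around sixfold below its mid-exponential value. Expansion at 30°C then suppresses new events while the His+ share shrinks with successive doublings.

The best remedy is to change the schedule. Seed large, independent cultures at about 5,000 cells/mL, grow both strains at 20°C through the same number of doublings, and plate directly from mid-exponential phase. A frequency f measured under those conditions justifies plating about 2,000/f viable cells.

Where expansion is unavoidable, calibrate it for each strain. Measure the frequency just before regrowth (f0) and afterward (f1), and calculate g = log2(final viable density / initial viable density). Use colony-forming units, since many stationary cells never divide again. Retention per doubling is w = (f1/f0)^(1/g), so a similar expansion requires about 2,000/(f0 × w^g) cells. Until w is known, plate the uncorrected number alongside three and ten times as many, treating these amounts as rough brackets.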